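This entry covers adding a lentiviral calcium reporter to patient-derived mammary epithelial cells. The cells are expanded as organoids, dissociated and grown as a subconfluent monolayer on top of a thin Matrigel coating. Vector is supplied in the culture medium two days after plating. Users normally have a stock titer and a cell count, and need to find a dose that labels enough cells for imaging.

Use a standard dose titration. Matrigel obstructs labeling when cells are enclosed in set gel and the vector has to cross it. For those cultures, embedding in a 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels largely restores access. Here the coating lies beneath the cells and their upper surfaces face the medium, so the matrix needs no change.

1. Count the cells in a spare well on the day of transduction, because their number will have changed since plating.
2. Calculate vector volume as cell number times the desired transducing units per cell, divided by titer. Test several doses, since susceptibility varies between donors.
3. Keep one well free of vector to establish background fluorescence and normal morphology.
4. Add vector in equal volumes of medium and replace it the next day, so that exposure is comparable.
5. Score positive cells after about three days, which gives the reporter time to accumulate.
6. Choose the lowest dose that labels enough healthy cells, because excess vector can stress them.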